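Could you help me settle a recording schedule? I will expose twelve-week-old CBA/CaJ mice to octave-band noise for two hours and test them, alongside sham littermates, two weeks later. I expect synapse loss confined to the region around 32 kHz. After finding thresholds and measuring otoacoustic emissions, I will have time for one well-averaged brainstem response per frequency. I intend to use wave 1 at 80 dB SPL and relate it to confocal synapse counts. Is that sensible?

Wave 1 reflects the synchronized firing of auditory nerve fibers, and how well its amplitude predicts synapse counts depends on both the stimulus level and the pattern of damage. When loss is broad, across pooled young, aged and noise-exposed-then-aged CBA/CaJ mice, 60 dB SPL predicts better than 80 dB. Your mice will have a focal lesion from a recent exposure. For that, 80 dB does at least as well as 60 or 70 dB, so your choice is right.

1. Measure emission thresholds and brainstem response thresholds in both groups. Keep anesthesia, body temperature and electrode placement consistent.

2. Record at 80 dB SPL at 32 kHz and at a frequency you expect to be spared. Use 5 ms tone pips and average 512 artifact-free trials.

3. Measure wave 1 amplitude by the same rule in every trace, without knowing the animal's group.

4. Count synapses per inner hair cell at the cochlear places that match your test frequencies.

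5. Fit counts against amplitude using your own exposed and sham ears. Assess the error on held-out mice, keeping both ears of each mouse together. Do not borrow an equation from an aging colony, because models calibrated without focal cases predict this damage poorly at 60, 70 and 80 dB alike.

6. If your threshold search leaves usable traces at intermediate levels, also fit the slope of wave 1 growth from threshold to 80 dB and adjust it for emission threshold. That measure does somewhat better for focal loss than a single amplitude.

Let the confocal counts establish the size of the lesion, and spend your one long recording at 80 dB SPL as you intended.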